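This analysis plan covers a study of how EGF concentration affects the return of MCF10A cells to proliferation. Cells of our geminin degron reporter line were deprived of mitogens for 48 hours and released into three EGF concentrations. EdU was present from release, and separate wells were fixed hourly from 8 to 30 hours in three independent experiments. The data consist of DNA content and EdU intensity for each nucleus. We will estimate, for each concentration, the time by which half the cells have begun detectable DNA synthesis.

A hasty analysis might see starved reporter cells, add an hour to every entry time, and report all of them late. That adjustment belongs to times inferred from geminin reporter onset, which precedes detectable EdU incorporation by roughly an hour in the first cycle after starvation. Our times come from EdU itself, so we will use the standard cumulative labeling analysis without an offset.

1. We will exclude debris and merged nuclei using size and DNA content.
2. We will view EdU intensity on a log scale and set a positivity threshold from the unlabeled G1 population, holding it constant across concentrations within an experiment.
3. We will plot the positive fraction against time since release, omitting late points where division has begun to inflate the labeled count.
4. We will interpolate the time at which each curve crosses 50 percent. If it never does, we will report that the endpoint was not reached.
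5. We will compare concentrations with the independent experiment as the unit of replication.

The endpoint will be reported as time to detectable DNA synthesis.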